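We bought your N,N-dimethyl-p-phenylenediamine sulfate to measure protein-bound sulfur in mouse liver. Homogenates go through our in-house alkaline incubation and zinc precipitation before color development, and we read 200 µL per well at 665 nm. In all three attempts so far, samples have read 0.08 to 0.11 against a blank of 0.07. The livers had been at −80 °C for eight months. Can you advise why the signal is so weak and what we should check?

The likeliest explanation is that sulfide is either not released during incubation or lost before color development, though these readings alone can't exclude a reagent problem. Eight months at −80 °C is unlikely to explain it.

To locate the fault, run sulfide standards developed directly, standards carried through the procedure, sulfide-spiked homogenate, and about 0.2 mg of BSA per mL of final developed volume. A final sulfide concentration of 25 µM should read roughly 0.3 to 0.5 above blank in your wells.

- If direct standards are weak, prepare fresh sulfide stock and reagents. Typical solutions are 20 mM diamine in 7.2 M HCl and 30 mM ferric chloride in 1.2 M HCl, each added at about a tenth of the sample volume. Develop for 20 to 30 minutes in the dark.
- If processed standards are weak, suspect pellet loss or escaping hydrogen sulfide. Include about 40 mM zinc acetate during incubation, spin at 10,000 × g or more, pipette off washes, and cap immediately after adding acid. Check that the final mixture is strongly acidic.
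- If only the spike recovers poorly, the homogenate is interfering. Wash the pellet well, since thiols and ascorbate suppress color, and omit DTT from the buffer.
- If standards recover but BSA is weak, release is incomplete. If your incubation includes ascorbate, try leaving it out, since release needs no reductant and ascorbate can lower the yield in hot NaOH. Use only zinc, SDS to keep protein dissolved, and fresh NaOH or the more reproducible 0.2 M trisodium phosphate, and compare 1, 2 and 4 hours at 90 to 95 °C.
- If all controls work, try two, five and ten times more liver protein. Persulfides, if those are your target, may need a more sensitive method such as monobromobimane HPLC.

Spin out protein before reading and include a sample blank without diamine, since turbidity alone could explain your small signal. If fresh direct standards still fail, send us the lot number and readings.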